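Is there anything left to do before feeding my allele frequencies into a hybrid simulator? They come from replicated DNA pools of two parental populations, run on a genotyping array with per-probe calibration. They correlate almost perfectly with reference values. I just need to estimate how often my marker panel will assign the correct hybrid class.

Yes. Excellent correlation can hide errors that raise Fst and apparent power, probably including rare alleles scored as missing. Genotype some pools' members individually and compare Fst both ways against one comparison population. Pull fixed frequencies inward, initially by 0.025. Then replace each pooled frequency f with the first Beta(kf, k(1 − f)) draw that narrows its distance to the other population. Try k = 200, decreasing it until the reduction in panel Fst covers your measured excess, and simulate from that. This is a lightly tested safeguard, and the resulting frequencies aren't unbiased.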